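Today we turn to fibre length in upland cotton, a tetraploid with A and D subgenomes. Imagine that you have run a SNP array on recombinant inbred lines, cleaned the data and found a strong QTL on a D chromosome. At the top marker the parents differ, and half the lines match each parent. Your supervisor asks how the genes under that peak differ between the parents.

Your first job is to find out whether both parents have those genes. You might think the marker has settled that. But suppose one parent's D segment was replaced by a second copy of A. A probe able to bind A could still return a call, which the software would label the alternative allele. The segregation would be right, and so would the QTL position. Probes that bind only D would fall silent in half the lines, and you threw those away during cleaning.

So bring them back, in physical order. Do you see a run of failures in one parent and the same lines throughout? That suggests loss, even with your top marker sitting in the middle.

Next, place primers where A and D match, around bases where they differ, and Sanger sequence each parent's product. Two peaks at those bases mean both copies are there. A alone points to missing D, and unlike an empty gel lane, it shows that the PCR worked.

The probe explanation is an inference, and we don't know how common this is. These two checks test your own locus.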